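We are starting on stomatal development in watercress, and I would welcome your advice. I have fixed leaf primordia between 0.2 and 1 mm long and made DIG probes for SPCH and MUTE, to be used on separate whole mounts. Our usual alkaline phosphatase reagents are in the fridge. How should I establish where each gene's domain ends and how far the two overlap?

Most people would develop with NBT/BCIP and measure the purple region, but sparse SPCH cells towards the tip can go undetected that way, so both the domain and its overlap with MUTE may come out too small. Although you are probing the genes separately, detect each with peroxidase and Alexa Fluor 488 tyramide. Outline the cells with 1% Calcofluor White in ClearSee for two days, then image entire primordia on a confocal. Score dotted epidermal cells against sense controls and compare the two genes' ranges in primordia of similar length.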